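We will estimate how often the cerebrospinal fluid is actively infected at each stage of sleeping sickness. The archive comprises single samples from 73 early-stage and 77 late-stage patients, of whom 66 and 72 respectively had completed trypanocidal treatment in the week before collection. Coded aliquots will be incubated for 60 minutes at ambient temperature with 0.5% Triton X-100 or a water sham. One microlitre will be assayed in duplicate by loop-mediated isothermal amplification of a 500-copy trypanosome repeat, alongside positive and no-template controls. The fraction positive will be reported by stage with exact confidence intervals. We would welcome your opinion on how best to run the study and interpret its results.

What does this reaction actually respond to? It amplifies repeat DNA, whether that comes from living trypanosomes, dead ones or free fragments. I count 138 of 150 patients, or 92%, who finished treatment within the preceding week. If every parasite in them had been killed, I could still see many positives, especially in late-stage patients with higher starting burdens. Each dead parasite leaves 500 targets, which need only persist for days, so residual DNA could plausibly explain most of the signal.

Could the Triton comparison separate living from dead? I don't think so, because detergent also releases DNA from dead cells, and archival freezing ruptures those that were alive. Negatives are ambiguous too, since one microlitre can miss a sparse infection.

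I would therefore report these fractions as detectable trypanosome DNA shortly after treatment, because they cannot estimate active infection. The remaining seven early-stage and five late-stage patients should be described separately after checking their treatment histories, but are too few for useful prevalence estimates. To answer the original question, I would collect fresh fluid before treatment and look promptly for motile parasites after concentration, ideally alongside spliced-leader RNA testing.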